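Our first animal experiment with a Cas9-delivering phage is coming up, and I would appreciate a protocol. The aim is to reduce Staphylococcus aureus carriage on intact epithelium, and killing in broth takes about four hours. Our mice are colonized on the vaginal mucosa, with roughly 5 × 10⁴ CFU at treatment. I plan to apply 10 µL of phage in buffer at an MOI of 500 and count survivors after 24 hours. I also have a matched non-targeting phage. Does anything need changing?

A quick comparison against untreated mice would credit Cas9 with losses caused by rinsing or by the phage itself, so make your non-targeting phage the main control.

Your vehicle can stay. Buffer becomes a concern on exposed, intact skin, where a small volume lasts only about 15 minutes. Bacteria there probably become too dry to make Cas9 and its guide, and hydrogel is used to keep them moist. Vaginal mucosa stays wet by itself, well beyond the four hours your construct needs, so that reason for a gel does not apply.

1. Confirm the bacterial load at the intended treatment time in a few separate animals, since the MOI depends on the cells present then.
2. Multiply that load by the MOI. With your figures, 5 × 10⁴ × 500 gives 2.5 × 10⁷ particles per mouse. Dividing by 0.01 mL gives a required titer of 2.5 × 10⁹ particles/mL.
3. Adjust both phages to that titer in the same buffer, and check that this batch of targeting phage still kills in broth.
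4. Randomize mice to targeting phage, non-targeting phage or buffer alone.
5. Instill the 10 µL gently, with identical handling in every group, and record any leakage. Avoid swabbing or washing the site before the endpoint, because that removes both phage and bacteria.
6. At 24 hours, collect and homogenize the tissue in the same way for all animals. Keep samples cold, then dilute and plate promptly on selective agar. Have someone count the plates without knowing the groups.
7. Take log₁₀ of each count, using a rule set beforehand for samples below detection. Subtract the targeting mean from the non-targeting mean and give a confidence interval.

A difference of one means a tenfold reduction attributable to targeting. Comparing non-targeting phage with buffer alone shows separately what the carrier phage does.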